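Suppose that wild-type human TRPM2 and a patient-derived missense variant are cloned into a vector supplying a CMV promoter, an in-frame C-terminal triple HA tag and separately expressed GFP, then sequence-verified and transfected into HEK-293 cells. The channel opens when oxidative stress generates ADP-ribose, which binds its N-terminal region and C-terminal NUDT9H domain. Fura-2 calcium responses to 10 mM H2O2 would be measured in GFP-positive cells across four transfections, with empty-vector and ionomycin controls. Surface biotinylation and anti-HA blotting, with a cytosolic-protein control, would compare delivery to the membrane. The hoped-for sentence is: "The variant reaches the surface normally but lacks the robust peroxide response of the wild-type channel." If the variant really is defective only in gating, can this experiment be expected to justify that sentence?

The sentence requires that surface delivery be measured fairly, that the calcium signal report TRPM2 opening, and that the wild-type construct respond robustly.

Biotinylation addresses delivery, with the cytosolic control exposing any labelling of intracellular protein. Peroxide at 10 mM can raise calcium independently of TRPM2, but the empty vector measures that background. Ionomycin shows that silent cells can report calcium, GFP identifies transfected cells, and four transfections test reproducibility. Such a strong stimulus could conceal a modest loss of sensitivity, but the sentence concerns a severe defect, which should remain visible.

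The remaining requirement is a working reference channel. Sequencing establishes that its coding region is wild type, but the protein actually made is TRPM2 with roughly thirty extra residues at its C terminus. That terminus belongs to NUDT9H, which must bind ADP-ribose and move against neighbouring domains to open the human channel. The triple HA tag is therefore attached directly to the gating machinery. It could impair opening while leaving folding and export intact, and nothing stated shows that it is tolerated.

If the tag does interfere, both constructs would appear at the surface, both would respond to peroxide much like empty vector, and both would give normal ionomycin signals. The controls would reveal the failure but could not rescue the comparison. Even a variant with a pure gating defect would then have no robust wild-type response to be contrasted with. Interference is not certain, but the tag's position makes it a substantial risk to the central claim.

As designed, the experiment therefore cannot be counted on to justify the sentence. Both constructs should be rebuilt with a native C terminus, ending in a stop codon, and with the HA tag at the extreme N terminus, ahead of the folded ligand-binding region. Because that end could also be sensitive, the retagged wild type should be shown to respond like untagged TRPM2 before the variant comparison is run.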